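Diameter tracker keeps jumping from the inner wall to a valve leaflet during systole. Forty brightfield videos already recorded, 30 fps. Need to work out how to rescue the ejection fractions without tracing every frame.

I'll start by retracking the videos at a position clear of the leaflets, ideally just upstream of the valve's base and outside the sinus. Ejection fraction only needs end-diastolic and end-systolic diameters, as (EDD² − ESD²)/EDD², and 30 fps is plenty for those.

In Fiji, I can make a kymograph from a line across the vessel, 10 to 20 pixels wide, to see whether both inner edges stay clean throughout. I'll keep the distance from the valve consistent, since the sinus contracts differently.

Where there's no clear stretch, my fallbacks are these, in order:

- I can track the outer wall and calculate the inner diameter, assuming constant wall area. Inner diameter squared is then outer diameter squared minus a constant, which I get from a few clean diastolic frames.
- If fat obscures the outer edge, I can restrict the inner edge search to a few pixels around its previous position.
- For the stubborn videos, I can measure just the two extremes by hand for five to ten contractions, sampled by a fixed rule.

Smoothing or interpolating won't rescue them, because the bad frames fall on the very minimum I need.

Before running all forty, I'll compare against blinded manual measurements in five videos, including the strongest contractions, where leaflet jumps would inflate ejection fraction most. For future recordings, I'll keep a valve-free stretch in view.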